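The first tinge of brown in a culture making pyomelanin is the moment to look for the pigment's precursor, homogentisate. Once the flask is dark, the compound may have vanished, probably by oxidation, and the bacteria can be assigned the wrong pathway.

Gene classification has a comparable trap. Cycloheximide, which stops protein synthesis, initially curbs the induction of certain transcripts. They later recover, probably through stress signaling and loss of repressors, so late samples conceal their need for new protein. In each case, continuing reactions remove the early evidence.

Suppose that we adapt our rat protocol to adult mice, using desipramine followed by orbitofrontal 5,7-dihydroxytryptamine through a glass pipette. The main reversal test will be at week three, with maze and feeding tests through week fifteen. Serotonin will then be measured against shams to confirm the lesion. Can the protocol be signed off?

Its only check comes long after the event being checked. A week-fifteen brain may be as uninformative as the dark flask, with serotonin having caught up like the transcripts. Good lesions would then be recorded as failures.

In rats, orbitofrontal depletion of roughly 80% at three weeks can disappear by about three months, while medial prefrontal depletion partly persists. For mice this is a suspicion, and the timing needs measuring. Amend the protocol as follows.

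1. Pilot the mouse dose, collecting lesioned and sham groups at weeks three and fifteen. Recovery should appear as a shrinking deficit.
2. Include a separate verification cohort in the main study, with identical infusions and its own shams, collected as reversal starts.
3. Size each group as 16 × (SD/difference)² + 1, using the early pilot values, and add spares.
4. Do not exclude a tested mouse because its terminal serotonin is normal.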